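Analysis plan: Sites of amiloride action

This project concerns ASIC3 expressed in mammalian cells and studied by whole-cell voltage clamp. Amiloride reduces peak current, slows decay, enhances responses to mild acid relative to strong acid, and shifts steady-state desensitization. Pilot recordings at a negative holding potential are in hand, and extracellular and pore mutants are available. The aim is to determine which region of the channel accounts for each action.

**Primary comparison.** We will calculate the desensitization shift, control pH50 minus drug pH50, at −70 and +50 mV and estimate the difference. We expect the shift to nearly vanish as pore block weakens. Treating all gating effects as voltage-independent could overstate it severalfold.

**Curves.** Cells will pass from pH 8 through 20 seconds of conditioning, with or without amiloride, to a drug-free pH 6 test. Longer conditioning will verify equilibration. Spacing will be 0.05–0.1 units near the control midpoint, with additional acidic points. Normalized responses will be fitted to 1/[1 + 10^(n(pH50 − pH))], with n unconstrained because amiloride flattens the curve. Controls will be concurrent, with calcium and pipette solutions held constant.

**Other outcomes.** Fractional block, decay time constant and the pH 7 to pH 6 current ratio will each receive a separate voltage comparison, since effects on the last two can outlast the shift.

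**Interpretation.** Voltage dependence will suggest a site within the membrane field without excluding others. Mutants will first be characterized without drug. Where baseline gating changes, a lost effect will not count as evidence of lost binding.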